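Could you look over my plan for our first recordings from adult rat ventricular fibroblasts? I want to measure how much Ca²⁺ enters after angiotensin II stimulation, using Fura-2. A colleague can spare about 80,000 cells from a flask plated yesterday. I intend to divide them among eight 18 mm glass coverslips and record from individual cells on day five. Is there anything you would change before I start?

Most people would spread the cells evenly so that each is easy to outline. Here that gives about 40 cells/mm². Adult mouse cardiac fibroblasts grown so sparsely become myofibroblast-like within about five days, release less Ca²⁺, and can lose measurable entry. Yours may do likewise, so aim above roughly 300 cells/mm² locally.

Trypsinize, wash, and resuspend at 1,000 cells/µL. Put 10 µL in the middle of each dry coverslip, keeping the drop under 6 mm wide. The same 10,000 cells in a 5 mm spot give about 500 cells/mm². Let them attach for one to two hours in a humidified incubator without drying, then gently add 2 mL of medium. Replace serum with 0.01% bovine serum albumin at least 24 hours before recording, and measure small regions within cells away from the patch's edge.

The target rests on limited mouse evidence, so check it in rat. Spread two coverslips as you intended, and compare entry and the myofibroblast marker α-smooth muscle actin between the two formats.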